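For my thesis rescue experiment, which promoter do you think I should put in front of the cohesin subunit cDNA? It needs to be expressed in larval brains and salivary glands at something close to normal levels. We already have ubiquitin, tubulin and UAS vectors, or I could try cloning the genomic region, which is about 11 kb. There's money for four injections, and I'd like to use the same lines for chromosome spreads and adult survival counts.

I'd use the genomic region. Its own regulatory sequences give you the best chance of normal levels in both tissues, and 11 kb is routine for phiC31 integration. Include about 2 kb upstream and 1 kb downstream where neighbouring genes allow, and check for an existing P[acman] BAC before cloning.

I'd spend two injections on tagged and untagged genomic constructs, which tells you whether the tag does harm. Use the third for tagged cDNA under ubiquitin, and keep the fourth for a repeat or a mutant. Put everything into one attP site on a different chromosome from your gene to simplify the crosses.

Ubiquitin is the best fallback if cloning drags on beyond a month, since it works in brains and glands without a driver, although levels may differ from normal. It can also give more protein at 18°C, the usual temperature for polytene larvae, than at 25°C. That may not hold for your subunit, but rear animals for spreads and survival counts at one temperature, or blot at both to check that the dose matches. Tubulin offers little advantage over ubiquitin. UAS is better for tissue-specific rescue, but usually overexpresses and adds a driver to every cross.

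Test one copy over two different null alleles, or a null over a deficiency, and count adults against their balancer siblings. Before doing spreads, blot brains and glands separately beside wild type, using an antibody against the subunit itself, because a tag antibody can't show how close you are to endogenous levels.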